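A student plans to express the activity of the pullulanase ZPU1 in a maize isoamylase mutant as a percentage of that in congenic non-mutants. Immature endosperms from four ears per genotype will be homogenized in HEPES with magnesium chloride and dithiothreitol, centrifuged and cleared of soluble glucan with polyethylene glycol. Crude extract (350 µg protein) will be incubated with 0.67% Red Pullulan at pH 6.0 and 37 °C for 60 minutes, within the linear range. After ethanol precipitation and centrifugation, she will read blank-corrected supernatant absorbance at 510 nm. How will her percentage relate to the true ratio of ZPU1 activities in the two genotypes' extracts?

Let's start with what the method was built for. Red Pullulan assays were developed for microbial pullulanase preparations and malt limit dextrinase. The enzyme cuts dyed pullulan into fragments that stay soluble in ethanol, and we read their colour. We are relying on only one enzyme releasing those fragments, on little competing substrate being present, and on the enzyme being in a comparable state in each sample. Does immature maize endosperm meet those conditions?

Take specificity first. If isoamylase cut pullulan, losing it would look like losing ZPU1. But isoamylase has essentially no activity on pullulan, and the ordinary endosperm amylases do not appreciably attack it either. ZPU1 is maize's pullulanase-type debranching enzyme, so we can assign the signal to it.

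Next comes competing substrate, which is where the genotypes really differ. An isoamylase mutant accumulates soluble phytoglycogen, which could occupy ZPU1 without releasing dye and make the mutant read falsely low. However, the polyethylene glycol step removes that glucan. The remainder would have to compete with 6.7 mg/mL Red Pullulan after dilution into the assay, which is unlikely, and the mutant's extra sucrose is not a substrate. Any enzyme lost during clearing would affect extrapolation to intact tissue, but would not distort the comparison of the extracts she assays.

Finally, cereal pullulanases are sensitive to redox state, and malt assays use a reductant to obtain full activity. Here both genotypes receive the same dithiothreitol treatment, so we have no good reason to expect unequal activation by the procedure.

With equal protein, blank correction and a linear response, the factor linking absorbance to activity cancels when we divide. Her percentage should therefore match the true ratio of ZPU1 activities in the extracts, within experimental error. A reading of 50% would mean about half the activity per milligram of extract protein under these conditions.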